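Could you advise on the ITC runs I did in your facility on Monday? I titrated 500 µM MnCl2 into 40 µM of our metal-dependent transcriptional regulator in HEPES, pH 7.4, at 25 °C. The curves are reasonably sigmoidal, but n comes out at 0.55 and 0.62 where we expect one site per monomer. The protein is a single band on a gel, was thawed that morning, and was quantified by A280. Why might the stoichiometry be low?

Most likely, only about 60% of your protein is free to bind. I would check these in order:

1. Metal carried through purification may occupy sites. Treat with EDTA, dialyse thoroughly into Chelex-treated buffer and repeat. A rise in n, or ICP-MS on untreated protein, would confirm this.
2. A280 may overestimate the protein, especially with bound DNA. If A260/A280 exceeds about 0.7, add a heparin step.
3. Thawing may have caused aggregation, which a denaturing gel misses. Run size exclusion and remeasure the concentration.

Check the MnCl2 concentration too, and subtract a titration into buffer. If fresh, metal-free protein still gives about 0.5, consider one tight site per dimer, and titrate with 2 mM Mn to look for a weaker second.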